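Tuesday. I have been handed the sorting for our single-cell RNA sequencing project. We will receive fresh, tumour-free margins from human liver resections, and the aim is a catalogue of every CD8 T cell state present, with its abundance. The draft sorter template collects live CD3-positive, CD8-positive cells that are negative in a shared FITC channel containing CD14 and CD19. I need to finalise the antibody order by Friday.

I should move CD14 to a clean channel of its own and collect CD8 cells whether or not they stain for it. Liver T cells seem to pick this protein up from myeloid cells, and the carriers are enriched for residency markers and strong cytokine production. This template could send a tenth of my cells to waste, or approaching half from an unlucky donor. No analysis could recover them.

So CD19 stays in FITC. I'll block Fc receptors, order an Fc-silenced CD14 antibody, and sort on lymphocyte scatter, tight singlets, viability, CD45, absence of CD19, then CD3 and CD8. Index sorting into plates will preserve each cell's CD14 intensity, which I can judge against a fluorescence-minus-one tube.

Could I be collecting T cells stuck to monocytes? I'll compare size, CD45 and T-cell receptor staining between subsets, and try to book the imaging cytometer. Missing CD14 transcripts won't worry me, since borrowed protein needs none.

Reported frequencies are inconsistent between groups, and ours might be low. I'll measure the fraction in every fresh digest.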